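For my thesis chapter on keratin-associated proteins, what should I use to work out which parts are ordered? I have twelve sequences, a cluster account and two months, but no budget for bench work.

I'd combine AlphaFold2 with two disorder predictors, metapredict and IUPred3. All are free, and twelve sequences should take only a few days.

- Run the disorder predictors first, using 0.5 as a starting threshold.
- Run ColabFold on the cluster with five models, three seeds and 12 recycles, saving the alignments. Treat stretches with pLDDT above 70, low internal predicted aligned error (PAE) and agreement between runs as candidates for order. Below 50 suggests disorder or too little alignment information.
- Check per-residue alignment depth before calling a coil disordered, since ColabFold's default MMseqs2 search can leave low-complexity repeats almost unaligned. Where coverage is thin, search the unmasked sequence with Jackhmmer against UniRef90, small BFD and MGnify, and predict again. This may not help, but if a consistent fold appears, report it as an alignment-dependent hypothesis.
- Plot the scores along each sequence, marking cysteines and repeats (RADAR finds these), and label regions ordered, disordered or unresolved.

Expect disagreement, because these proteins have such biased compositions. Disorder predictors tend to read cysteine and tyrosine as signs of order, while AlphaFold can build convincing but unsupported solenoids from repeats. A useful control is to shuffle each sequence ten times and rerun the disorder predictors. If a region's score is matched by the shuffles, it may reflect composition alone.

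ESMFold is a useful second opinion where alignments are shallow. I'd skip molecular dynamics, since the unknown disulfide pairing would dominate the result.

In the chapter, make clear that you are predicting isolated chains, which may behave differently when crosslinked in hair, and use the spare time to compare orthologues and published spectroscopy.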